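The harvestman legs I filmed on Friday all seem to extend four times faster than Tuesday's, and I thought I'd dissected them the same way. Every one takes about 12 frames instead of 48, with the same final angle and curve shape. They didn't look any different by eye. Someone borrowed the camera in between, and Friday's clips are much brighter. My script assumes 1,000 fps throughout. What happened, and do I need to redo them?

The camera was almost certainly left at 250 fps. Twelve frames at 250 fps and 48 frames at 1,000 fps both take 48 ms, and the lower rate allows a longer exposure, which explains the brighter clips. Your legs very probably behaved identically, and you shouldn't need to redo them.

Check the capture rate in the original files or the camera's own software, bearing in mind that an exported video may report only its playback rate. If that information is missing, see whether the camera still has Friday's settings and film a running stopwatch before changing anything. Once you've confirmed it, rerun Friday's data at 4 ms per frame. Times will increase fourfold, velocities will fall fourfold and accelerations sixteenfold, while angles stay the same.

Twelve frames is adequate for overall duration, half-time and general curve shape. I'd only refilm if you need peak velocity, acceleration or the first few milliseconds, or if blur spoils the tracking. You can test what you've lost by keeping every fourth frame of a Tuesday clip and seeing whether your measurements change. From now on, have the script require a capture rate for each clip.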